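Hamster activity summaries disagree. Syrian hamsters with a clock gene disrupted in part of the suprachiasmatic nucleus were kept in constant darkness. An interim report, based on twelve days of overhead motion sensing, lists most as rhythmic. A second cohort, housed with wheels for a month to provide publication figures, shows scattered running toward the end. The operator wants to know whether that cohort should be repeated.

Possible cause: Both records may be correct. Assays can agree on a robust mutant's period yet disagree on whether a fragile rhythm lasts. In mice without Bmal1 in AVP neurons, weak home-cage rhythms usually survive, whereas wheel rhythms mostly disappear after 10–20 days of darkness. Adding wheels does not guarantee cleaner figures.

Action: Rescore before repeating anything.

1. Test each wheel record's first and last twelve days separately by chi-square periodogram. Testing the full month can conceal a late collapse.
2. Report the proportion rhythmic in each window, and mark the transitions on actograms.
3. Verify adequate running counts and significant twelve-day rhythms in controls.
4. In any repeat, record motion for four weeks in animals with and without wheels. The interim report ended too soon to establish persistence.

Interpretation: Loss confined to running suggests an output defect. Loss across readouts only in wheel cages implicates wheel access. Loss in both housing groups implicates prolonged darkness.

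Caution: Mouse evidence differs between laboratories, so use these checks to establish whether it applies to your hamsters.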